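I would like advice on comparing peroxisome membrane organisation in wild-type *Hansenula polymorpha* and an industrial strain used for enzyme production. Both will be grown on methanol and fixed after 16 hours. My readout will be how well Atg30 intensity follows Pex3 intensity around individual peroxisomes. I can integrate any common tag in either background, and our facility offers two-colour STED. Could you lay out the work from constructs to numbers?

Give the two proteins different imaging modes: STED for Pex3 and confocal for Atg30.

Two STED channels sound better, but in this yeast Atg30 is very faint in STED even with the HaloTag that draws clear Pex3 rings. It stays sparse when its level rises. The likely explanation is that each small spot contains too few molecules, although poor labelling or real clusters are possible. You would still see roughly where it is, but measuring its variation along a membrane takes more signal. Since independent noise pulls r towards zero, a strain that simply has less Atg30 could appear differently organised.

1. Fuse HaloTag to Pex3 in both backgrounds. It labels Pex3 more densely than SNAP-tag does.
2. Fuse GFP to Atg30 in the same strains.
3. Grow, fix and label both strains alike, using a silicon rhodamine Halo ligand.
4. Record Pex3 by STED and GFP simultaneously in confocal mode, with the same settings for both strains.
5. Fit a circle to each Pex3 ring and sample both channels along it. Make the GFP band twice as wide to accommodate its lower resolution.
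6. Smooth both profiles with a moving average and calculate Pearson's r for each peroxisome.
7. Report each r alongside that organelle's Atg30 intensity, so that any strain difference in r can be read against differences in abundance.

Your result will describe co-distribution at confocal resolution. Methanol suits the comparison, because Atg30 is most abundant per peroxisome during growth on it.

Should you later want to rely on an Atg30 STED profile, first image the same fixed cells twice at the lowest expression you need, and compare the profiles ring by ring. One that does not repeat is too noisy to correlate, while one that repeats may still be incompletely labelled.

For this comparison, put Pex3-Halo and Atg30-GFP into both backgrounds.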